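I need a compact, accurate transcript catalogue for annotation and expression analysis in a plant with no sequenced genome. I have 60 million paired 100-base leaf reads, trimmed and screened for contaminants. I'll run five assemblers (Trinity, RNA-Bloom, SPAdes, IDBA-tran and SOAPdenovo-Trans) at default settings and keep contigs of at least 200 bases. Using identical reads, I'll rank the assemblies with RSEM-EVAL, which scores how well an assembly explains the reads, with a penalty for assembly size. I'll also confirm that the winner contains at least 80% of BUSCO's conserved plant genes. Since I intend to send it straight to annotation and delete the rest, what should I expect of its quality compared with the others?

Explaining the reads well and being a compact, accurate catalogue are different properties, so much depends on whether the size penalty ties them together. With four possible bases, each assembled base costs about 1.4 natural log units, making an extra 1,000-base contig cost roughly 1,400. An otherwise unexplained read pair contains 200 bases, so placing it gains up to about 280. Half a dozen pairs can therefore pay for that contig, and we have 60 million.

An exact duplicate gains nothing and is penalised, but a near duplicate can do better. Removing a mismatch gains perhaps six units per read, so a few hundred reads covering one allelic difference can pay for a whole second copy. Retained introns can earn their place similarly. Leaf libraries are dominated by abundant photosynthetic transcripts, so rewards for their many variants could outweigh the correct reconstruction of scarce ones. The ranking may thus favour an assembler whose defaults retain many overlapping contigs, though results on this differ between labs.

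False joins could slip through as well. If two transcripts are fused, nearly all their reads still align, and the score changes little. We would then risk annotating chimeras, while dividing expression counts among redundant entries.

Would BUSCO catch either problem? A conserved gene counts as present whether it appears once, ten times or inside a fusion, so passing 80% protects us only against serious incompleteness. Poor input is a lesser worry, since the reads are trimmed, screened and identical across assemblers.

We should expect the winner to explain the reads best, with a substantial risk that it is more redundant and no more accurate than a lower-ranked assembly. We can be quite sure the score cannot exclude this, though less sure how large the gap will be. We should keep all five and postpone annotation until we have compared them on redundancy, using contig clustering and duplicated BUSCO genes, and on structural accuracy, using full-length and fused matches to related plants' proteins.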